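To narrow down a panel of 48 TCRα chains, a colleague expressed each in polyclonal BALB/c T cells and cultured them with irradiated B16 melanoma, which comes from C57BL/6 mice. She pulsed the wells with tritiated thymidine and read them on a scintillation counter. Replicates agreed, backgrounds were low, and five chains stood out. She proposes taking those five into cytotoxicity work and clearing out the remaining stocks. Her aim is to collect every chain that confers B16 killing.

She should keep the stocks. Thymidine counts report DNA synthesis, and a tumor can be killed by T cells in which it provokes very little of that. Weak costimulation is one plausible reason. However tidy the replicates, she could be discarding about as many killers as she keeps.

I recommend rerunning the whole panel with two parallel stimulators, B16 and arrested C57BL/6 splenocytes, using a BALB/c tumor and BALB/c splenocytes as their controls. Within each assay, a hit must significantly exceed its own backgrounds and the allogeneic responses of untransduced and vector-only cells.

Every hit from either assay should then meet untreated fluorescent B16 at two T cells per target for 24 hours. After propidium iodide staining, she should divide dead targets by total targets and retain chains that significantly outperform control T cells without harming the BALB/c tumor. This confirmation is essential because splenocytes can present antigens absent from B16.

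Evidence for the size of the loss is sparse. Tabulating killing against both screens, with some double negatives included, will show her own.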